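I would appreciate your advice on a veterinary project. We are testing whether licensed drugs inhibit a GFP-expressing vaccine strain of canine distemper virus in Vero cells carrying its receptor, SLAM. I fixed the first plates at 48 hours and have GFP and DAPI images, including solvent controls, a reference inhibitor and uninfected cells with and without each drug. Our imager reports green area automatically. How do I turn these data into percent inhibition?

Add a measurement of syncytia that does not depend on green signal. Distemper virus fuses and kills these cells, and dying syncytia may lose GFP before they detach. Your imager would read them as uninfected. Solvent wells, being furthest along, would probably lose the most signal, which could hide a useful drug.

I would proceed in this order.

1. Segment the DAPI images, checking that the software does not reject big clumps as debris.
2. Set the GFP threshold on uninfected wells and measure positive area.
3. Mark syncytia by hand in several fields with the green channel hidden. Have the software merge closely spaced nuclei and filter the clusters by size. Adjust both cutoffs until it finds your marked syncytia and almost none in uninfected monolayers of matching density. Everything else depends on this step.
4. Turn green back on and measure the proportion of syncytia that are dark under each treatment. The evidence for GFP loss comes from one mouse coronavirus in one cell line, so this tells you whether it matters for distemper.
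5. Report cell number, green area and syncytium count per imaged area. Include cluster area, since several syncytia can become one.
6. For a summary to validate against the images, divide the nuclei in either mask by all nuclei, counting each once. If they overlap too much, work in DAPI area throughout.
7. Express each infection measure as 100 × (solvent − drug)/(solvent − uninfected), with control means from the same plate.

Confirm that your reference inhibitor reduces fluorescence and fusion while keeping the cells, and that drugs alone do not clump nuclei. Little green with extensive fusion points to late infection or quenching. Little green with few nuclei points to toxicity or detachment, which clustering cannot correct.

Before making more plates, run a time course with GFP, brightfield and a death marker. Fix at the GFP maximum or slightly earlier.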